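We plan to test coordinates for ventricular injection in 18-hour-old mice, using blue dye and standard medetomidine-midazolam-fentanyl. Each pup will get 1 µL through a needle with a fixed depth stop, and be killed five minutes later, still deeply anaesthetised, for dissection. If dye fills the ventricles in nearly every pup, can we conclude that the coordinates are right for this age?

People usually worry about inconsistent depth, but your stop takes care of that.

What catches my eye is an injectable regimen in such young animals. Newborns can suffer delayed harm from drugs that older pups withstand, probably owing to cardiorespiratory immaturity. With this mixture, mice below about 48 hours wake after reversal but die 12-24 hours later, so recovery injections should wait until 48-72 hours.

To spoil a result, though, that delayed death has to come before the measurement. Your pups are young enough to be susceptible, but they never wake, and the dye's position is settled within minutes. Nothing that might have happened the next day can move it.

So yes, filled ventricles would validate the coordinates at this age. Confirm deep anaesthesia, inject and dissect as planned, with no change of age or drugs.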